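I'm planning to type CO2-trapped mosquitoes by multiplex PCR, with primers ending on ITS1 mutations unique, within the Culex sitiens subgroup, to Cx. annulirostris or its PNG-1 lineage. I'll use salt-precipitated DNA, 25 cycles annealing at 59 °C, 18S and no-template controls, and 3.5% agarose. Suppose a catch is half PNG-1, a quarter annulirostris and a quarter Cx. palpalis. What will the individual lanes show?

I start with what allele-specific PCR was built for: reasonably clean DNA from one individual, carrying a consistent difference under the primer's 3′ end. Single mosquitoes extracted by salt precipitation should supply that quality of DNA, and CO2 traps mostly collect unfed, host-seeking females, so blood meals add little interference. The 18S reaction will expose failed extractions.

ITS1 differs from a single-copy locus because it occurs in many repeats, which need not be identical. I therefore wonder whether Cx. palpalis, or Cx. sitiens in another catch, could give a diagnostic band through rare matching repeats or extension of a mismatched primer. Either would have to yield enough product to be seen on agarose. But the mutations were chosen as unique within this very subgroup, repeats tend to be homogenised within a species, and a terminal mismatch with annealing at 59 °C and only 25 cycles should leave unintended product well behind the true one. Looking alike does not make these mosquitoes share the primer sites. I see no particular reason to expect false calls, and a known specimen of each relative would confirm that cheaply.

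The method also relies on each lane representing one animal. A pool would superimpose the patterns, but individual extractions avoid that, and 3.5% agarose suits the separation of small products.

I therefore expect about half the lanes to show the PNG-1 diagnostic band plus 18S, a quarter to show the annulirostris band plus 18S, and a quarter, the palpalis, to show 18S alone. PNG-1 lanes would also carry the annulirostris band only if that primer's site is shared across the whole species, which would not alter the scoring. The no-template lane should have no products. The catch proportions determine how many lanes show each pattern, not band brightness. In an unknown catch, I would score 18S alone as neither target, since it does not positively identify palpalis.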